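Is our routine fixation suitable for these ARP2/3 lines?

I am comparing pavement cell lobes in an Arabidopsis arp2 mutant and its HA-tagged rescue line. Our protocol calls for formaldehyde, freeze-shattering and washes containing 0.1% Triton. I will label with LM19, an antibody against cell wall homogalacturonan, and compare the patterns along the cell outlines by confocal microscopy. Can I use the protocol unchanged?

Yes, you can. Extra anchoring matters when the antibody target is ARP2/3 itself, which detergent can strip from aldehyde-fixed leaf cells. For that purpose you would apply the crosslinker MBS before and during fixation. LM19, however, binds pectin, which is held in the wall regardless of whether the complex washes away.

Fix, shatter and wash as you normally do, then block and apply LM19 and an anti-rat secondary. Handle both genotypes together, keep acquisition settings constant, and include a secondary-only sample to judge background from the walls.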